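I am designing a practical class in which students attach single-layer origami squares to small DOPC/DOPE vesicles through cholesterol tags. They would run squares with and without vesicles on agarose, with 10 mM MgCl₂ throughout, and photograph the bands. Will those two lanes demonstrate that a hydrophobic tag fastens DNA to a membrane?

They won't by themselves, because that much magnesium can make untagged origami stick to such vesicles. Only qualitative gels support this, and laboratories get differing results, so try it before the class. Run untagged squares with and without vesicles in your planned buffer. If they are unshifted, keep your recipe and include those lanes. Otherwise, leave magnesium out of every component, including the gel and tank, and use 500 mM NaCl in the samples. Adopt that version once you have verified intact squares and an untagged band that ignores the vesicles.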